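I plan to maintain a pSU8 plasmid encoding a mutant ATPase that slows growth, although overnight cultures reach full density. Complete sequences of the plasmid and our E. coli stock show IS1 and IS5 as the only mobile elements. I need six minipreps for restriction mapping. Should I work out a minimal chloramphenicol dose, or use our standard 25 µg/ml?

Poor yield is the obvious worry, but cultures that reach full density should supply enough DNA.

More interesting is that you are selecting cells that already struggle, which lets any better-adapted variant outgrow the rest. With difficult inserts in this vector, routine chloramphenicol can enrich plasmids that have picked up host IS10 just ahead of cat, probably strengthening resistance. The backbone gains 1.3 kb while the insert stays intact, which is the reason for sometimes selecting at about 10 µg/ml.

That route requires a source of IS10, however, and your sequences show none in either host or plasmid. A listed genotype couldn't establish this, but a complete sequence of your own stock does. Use 25 µg/ml and map the minipreps as usual.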